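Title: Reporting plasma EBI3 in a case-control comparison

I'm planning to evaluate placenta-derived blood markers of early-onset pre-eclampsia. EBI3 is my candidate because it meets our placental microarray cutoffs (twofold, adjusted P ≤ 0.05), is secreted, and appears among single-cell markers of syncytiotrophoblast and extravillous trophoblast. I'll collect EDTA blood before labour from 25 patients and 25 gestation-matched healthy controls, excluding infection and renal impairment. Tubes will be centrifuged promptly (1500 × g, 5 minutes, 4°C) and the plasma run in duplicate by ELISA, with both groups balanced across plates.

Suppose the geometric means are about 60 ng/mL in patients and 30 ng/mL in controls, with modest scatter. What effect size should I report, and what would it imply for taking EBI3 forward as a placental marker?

If I imagine this twofold difference later proving misleading, despite good duplicates and balanced plates, I first suspect the source of the protein. An ELISA cannot tell placental EBI3 from EBI3 made by activated maternal monocytes, dendritic cells or B cells, and pre-eclampsia is inflammatory even without infection. However, those cells would have to supply much of an extra 30 ng/mL. Leukocyte cytokines generally circulate at picograms to low nanograms per millilitre, whereas trophoblast expresses EBI3 abundantly, sheds it directly into maternal blood and raises its level well above non-pregnant values. Release in the tube is even less plausible, since prompt, cold separation leaves little opportunity for new synthesis. The short spin will leave some platelets, but they are not a recognised major store of EBI3. I would expect blood cells to make only a minor contribution.

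I also wonder whether concentration could rise without greater secretion, because pre-eclampsia contracts plasma volume and reduces filtration. A volume deficit of roughly 10–20% would give only about a 1.1- to 1.25-fold rise, and excluding renal impairment limits the clearance effect. These could inflate the difference somewhat, but are unlikely to produce a doubling.

I would therefore report a geometric mean ratio of 2.0, meaning 100% higher in patients or a log2 difference of 1, with a 95% confidence interval calculated on log concentrations and respecting any individual matching. As a rough illustration, a within-group standard deviation of 0.4 in natural logs would give an interval of about 1.6 to 2.5. Together with the expression data, that supports taking EBI3 forward as a probably placenta-derived marker of established early-onset pre-eclampsia. The next step is an independent cohort that includes other hypertensive pregnancies and isolated growth restriction, with samples taken before symptoms if prediction is the aim.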